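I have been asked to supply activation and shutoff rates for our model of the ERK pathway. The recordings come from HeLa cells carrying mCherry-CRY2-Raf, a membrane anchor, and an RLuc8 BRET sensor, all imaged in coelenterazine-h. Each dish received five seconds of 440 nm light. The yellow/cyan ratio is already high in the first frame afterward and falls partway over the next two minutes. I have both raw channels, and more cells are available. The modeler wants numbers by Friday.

Before fitting anything, I need to know how much of this curve belongs to ERK. Light near 440 nm temporarily dims RLuc8 working on coelenterazine-h. With fractional losses c in cyan and y in yellow, the ratio gets multiplied by (1 − y)/(1 − c), so losing a tenth of the cyan alone would add about 11%. Recovery takes up to about two minutes. A direct fit could therefore report dimming as activation and luciferase recovery as shutoff.

The rates depend on those early frames, so I need new recordings.

1. I will replace the stimulus with a single 100 ms pulse at 490 nm, filtered to block light near 440 nm. This matters most, because CRY2 still responds there while the reporter should be spared.
2. I will find and focus cells by mCherry, so that Raf is not recruited before time zero.
3. Starting around 55 µW/cm², I will find the smallest dose, meaning irradiance times duration, that reliably sends mCherry to the membrane. That establishes activation without relying on BRET.
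4. I will deliver that pulse to cells with sensor and substrate but no CRY2. Their ratio must stay flat before I fit anything. Unlit dishes cannot test an effect of light.
5. I will plot cyan and yellow individually. A sudden cyan drop with quick recovery is a warning, but real energy transfer also lowers cyan, so the cells without CRY2 will decide the matter.

To salvage the old recordings, I can apply their original stimulus to sensor-only cells, time the recovery, and remove that interval. What remains may describe the late decay, but probably cannot give an activation rate.

Support for 490 nm is narrow, and it may not be the best wavelength. The modeler will get rates once the control passes on our microscope.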